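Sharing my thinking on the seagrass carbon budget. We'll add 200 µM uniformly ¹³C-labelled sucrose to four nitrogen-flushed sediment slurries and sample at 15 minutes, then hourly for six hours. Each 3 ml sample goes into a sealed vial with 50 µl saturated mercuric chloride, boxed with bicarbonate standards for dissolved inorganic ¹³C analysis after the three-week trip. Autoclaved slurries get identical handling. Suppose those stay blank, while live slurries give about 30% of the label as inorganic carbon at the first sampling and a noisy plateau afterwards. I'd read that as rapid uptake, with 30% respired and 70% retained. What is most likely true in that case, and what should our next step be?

What rate does this reading imply? Sucrose has twelve carbons, so 200 µM is 2.4 mM carbon. Thirty percent is 720 µM in 15 minutes, or about 70 mM per day. I would expect sediment to respire a few millimolar per day at most. That burst looks far too fast.

Could it be abiotic conversion or contaminated label? The blank autoclaved slurries argue against both. Could the vials leak? The bicarbonate standards would reveal that, and leakage would not create labelled carbon. But neither control shows that mercury stops a live sample.

Is there enough mercury? Saturated mercuric chloride is about 0.26 M. So 50 µl supplies 13 µmol, or roughly 4 mM in the vial. That is ample for seawater. But anoxic seagrass sediment can hold several to tens of micromoles of reactive sulfide per gram, much of it as iron sulfide. Sulfide locks mercury into an extremely insoluble solid, and organic matter binds more. A gram or so of sediment could consume the whole dose.

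What happens then? Surviving microbes get three weeks in the box. Against that, 15 minutes and six hours are the same incubation. Every vial reaches a similar endpoint, giving a noisy plateau. Fermentation can release up to about a third of sugar carbon as carbon dioxide, which fits. The other 70% could be acetate and other dissolved products, so I cannot call it retained.

I think continued metabolism in the vials is much the likeliest explanation, though I do not know the actual sulfide load. I would keep both percentages out of the budget.

The next step is a short repeat with a different stop. Filter each sample immediately through 0.2 µm into a sealed, poisoned vial, with minimal air contact. Alongside, poison live slurry the old way before adding label, and store it for three weeks. Labelled inorganic carbon in that control would confirm the failed kill.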